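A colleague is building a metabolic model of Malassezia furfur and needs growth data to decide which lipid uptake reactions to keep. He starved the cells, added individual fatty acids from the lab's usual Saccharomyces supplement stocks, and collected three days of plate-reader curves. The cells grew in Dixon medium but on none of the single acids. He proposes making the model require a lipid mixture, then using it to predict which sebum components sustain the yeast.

These curves cannot yet justify that constraint. Stocks made for Saccharomyces often contain Brij-58, and starved M. furfur fails to grow in that detergent even when given acids it readily uses. Growth in Dixon medium shows that his inoculum was alive, so failure on palmitate makes the carrier the leading suspect. Every sebum prediction would inherit the false negatives.

He should check the labels and repeat the measurements with 1 mM of each acid in 1% Tergitol NP-40, diluted from warmed, filtered tenfold stocks. Palmitate and oleate should each suffice, while Tergitol alone should yield nothing. Running both carriers with and without palmitate will establish whether his strain behaves this way, which matters because the evidence covers just one strain per species.

He should retain the starvation step, allowing three days at 33°C, since residual lipid could otherwise pass for uptake. Only blank-corrected curves with working controls should inform the model. Even then, poor growth on free myristate would not justify deleting all myristate metabolism, as that chain reportedly supports growth when supplied in a phospholipid.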